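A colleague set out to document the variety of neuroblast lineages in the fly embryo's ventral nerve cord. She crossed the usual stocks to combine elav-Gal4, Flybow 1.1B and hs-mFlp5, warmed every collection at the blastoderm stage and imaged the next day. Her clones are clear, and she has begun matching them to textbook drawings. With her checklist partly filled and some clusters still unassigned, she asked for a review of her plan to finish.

Most people would screen more embryos under the same conditions and keep only perfect matches. Both habits assume that the color changes in the neuroectoderm. It appears instead to change after delamination, frequently once the neuroblast has already divided. Late-forming lineages, roughly one in five, will therefore stay scarce under her schedule.

Her most useful change is to add a separate cohort shocked once at stage 11, around 6–7 hours after laying at 25°C. After 20 hours at 14.5°C and 2 hours back at 25°C, it can be imaged at stages 16–17. She should keep her stage 5–8 material for the early lineages.

She should also revisit the unassigned clusters, allowing for absent first-born cells. An NB4-2 clone, for example, will usually lack RP2. Position and the remaining axon routes should decide identity, with omissions noted against dye-labeled references.

This explanation is inferred from which clones appear, so she should compare checklists between cohorts. Persistent gaps call for shocks nearer the relevant delamination, though NB5-5 may still elude her.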